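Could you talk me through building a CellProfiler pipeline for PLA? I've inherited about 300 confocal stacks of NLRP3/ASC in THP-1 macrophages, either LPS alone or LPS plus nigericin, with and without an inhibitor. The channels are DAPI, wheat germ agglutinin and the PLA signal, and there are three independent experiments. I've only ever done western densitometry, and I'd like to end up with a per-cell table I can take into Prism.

I'd analyse maximum projections, building the pipeline on about ten stacks covering every condition. Batch-project in Fiji and save each channel as a TIFF, with experiment, treatment and field in the filename. In CellProfiler, extract those with Metadata and assign channels in NamesAndTypes.

Find nuclei with IdentifyPrimaryObjects on DAPI, using Otsu thresholding and diameters of roughly 7 to 20 µm, converted to pixels. Grow cells with IdentifySecondaryObjects, using Propagation on WGA, and discard those touching the border. If the outlines are poor, try Cellpose.

For PLA, apply EnhanceOrSuppressFeatures set to Speckles, then another IdentifyPrimaryObjects from about 0.3 µm. Turn off declumping and keep the feature size and maximum diameter generous, so enlarged spots survive. Choose one manual threshold per experiment from the negative controls, or cell-free background if there are none. RelateObjects assigns dots to cells, with per-parent means enabled. Add MeasureObjectSizeShape and MeasureObjectIntensity on the unenhanced image.

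Nigericin collapses ASC into a speck where dots can merge, so counts can stay flat or fall despite activation. Whether clustering changes spot size or number varies between labs, so compare count, mean spot area and integrated intensity in your LPS and LPS plus nigericin controls. Choose whichever separates them most reproducibly before looking at the inhibitor. Also detect large, bright objects separately on the unenhanced image, and report the percentage of cells containing one. Compare cell numbers too, because pyroptotic cells detach.

Check OverlayOutlines, then run everything with ExportToSpreadsheet, including metadata. The cell CSV gives one row per cell, with dot counts in the Children column and spot area in the Mean columns (undefined for cells without dots). In Prism, plot the cells but test the experiment means (n = 3), using two-way ANOVA matched by experiment.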